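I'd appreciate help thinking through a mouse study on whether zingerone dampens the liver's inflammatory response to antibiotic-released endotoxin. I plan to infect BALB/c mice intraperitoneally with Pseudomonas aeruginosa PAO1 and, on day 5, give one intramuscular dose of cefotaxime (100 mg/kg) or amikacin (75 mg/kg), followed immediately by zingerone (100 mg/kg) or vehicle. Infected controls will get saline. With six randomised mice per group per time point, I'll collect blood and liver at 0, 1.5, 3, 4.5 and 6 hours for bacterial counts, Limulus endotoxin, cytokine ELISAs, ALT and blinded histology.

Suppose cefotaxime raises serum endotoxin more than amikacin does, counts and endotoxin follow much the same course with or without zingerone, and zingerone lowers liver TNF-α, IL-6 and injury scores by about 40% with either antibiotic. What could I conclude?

My first question is whether zingerone could simply be reducing the stimulus. If it killed bacteria or interfered with antibiotic-induced release, the liver would look better without responding any differently. For a 40% fall in cytokines, I'd expect to need a substantial drop in exposure. Counts and endotoxin track together with and without zingerone across five time points, so that explanation looks unlikely. The antibiotic difference also makes sense, because cefotaxime disrupts the cell wall and tends to liberate more endotoxin than amikacin does.

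Next I wonder whether zingerone could distort the assays. It would have to mask 40% of the signal in two separate ELISAs after tissue dilution and plate washing, which is implausible for a small phenolic compound. It also couldn't improve blinded histology that way.

Finally, I ask which inflammation is being suppressed. By day 5, these livers are already responding to infection, and antibiotics release other bacterial products alongside endotoxin. A general anti-inflammatory action could readily give a similar percentage reduction with both drugs. That leaves the protection intact, but limits how specifically I can attribute it. The time-zero and saline groups will show how much inflammation the antibiotics add, while an infected group given zingerone alone would show its effect on the background.

I'd conclude that zingerone reduces acute liver inflammation and histological injury by about 40% in antibiotic-treated, infected mice, without measurably changing bacterial clearance or circulating endotoxin. The likeliest reading is a dampened host response, consistent with your hypothesis. I'd keep that claim to the six hours observed, and would want a purified endotoxin challenge before saying that it acts on the endotoxin response specifically.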